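Seeing cyanobacteria flourish on nitrate beneath a layer of dodecane, one might declare this product-trapping solvent harmless. Yet the same layer can hold back dilute cultures whose nitrogen comes from urea. The reason is unknown, and the nitrate test gives no warning of it.

One might equally write off certain mouse intestinal T cells as unable to make the defence signal interferon-γ, since routine stimulation draws out almost none. They do make it if first exposed to another signal, IL-23.

These cases share an error of inference: what fails to appear in one convenient setting is assumed absent in all.

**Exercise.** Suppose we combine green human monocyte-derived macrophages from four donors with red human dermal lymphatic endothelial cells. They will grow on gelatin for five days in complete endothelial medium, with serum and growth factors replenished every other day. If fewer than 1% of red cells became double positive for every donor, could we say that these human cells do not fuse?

**Solution.** The donors vary, but the generous environment never does, so any response needing adversity or an extra signal would be missed four times over. Complete medium is the counterpart of nitrate, or of stimulation without priming. We risk blaming the species for a limit imposed by the culture.

Rodent macrophages and lymphatic endothelial cells yield few hybrids in rich serum and many more after its removal, perhaps through stress. Human cells and complete endothelial medium are untested, so suppression here is a suspicion that needs a pilot.

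Let each donor's co-culture attach overnight in serum. Keep half the wells in complete medium. Wash the rest three times and give them low-glucose DMEM with 1% low-endotoxin, fatty-acid-free BSA, without serum or growth factors. Follow viability and sample daily for five days, requiring mixed cytoplasm and multiple intact nuclei to exclude engulfment. If rich medium is hiding fusion, hybrids should accumulate in the serum-free wells.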